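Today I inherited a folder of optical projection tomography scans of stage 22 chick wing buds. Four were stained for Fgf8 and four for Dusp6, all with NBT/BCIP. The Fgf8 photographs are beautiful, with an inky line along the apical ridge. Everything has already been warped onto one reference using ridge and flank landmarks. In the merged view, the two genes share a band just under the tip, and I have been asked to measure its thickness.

Before measuring, I need to know whether that band exists in an embryo. An inky ridge probably blocked its own autofluorescence, leaving the warp without its guide. My first instinct is that landmarks placed too deep would push Fgf8 outward, making any overlap more convincing. But the error runs the other way: ridge signal lands in the mesenchyme, exactly where my band is.

I will open the unwarped scans, look for a missing ridge in the anatomy and check where the stain actually sits. These files can still describe broad domains, but I will flag the band as probably artefactual.

For a better map, I need new Fgf8 specimens detected with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. I will fit their anatomy to the reference and carry the signal through that warp. This should reduce the overlap, although the evidence is only qualitative and I have no known error to subtract. Mapping a strictly mesenchymal neighbour against Fgf8 will show how much remains.

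Even then, warping cannot reliably separate touching layers. Any claim of coexpression must wait for double-labelled sections.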